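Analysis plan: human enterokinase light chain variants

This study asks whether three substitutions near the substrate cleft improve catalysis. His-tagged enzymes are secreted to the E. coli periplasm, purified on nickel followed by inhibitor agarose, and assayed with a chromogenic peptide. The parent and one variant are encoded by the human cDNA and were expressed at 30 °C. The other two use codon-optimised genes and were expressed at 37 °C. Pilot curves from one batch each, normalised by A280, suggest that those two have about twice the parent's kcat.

The two apparently faster variants are also the two with a different gene version and expression temperature. Those factors can change the apparent kcat of an unaltered light chain by around three- to fivefold, more than the pilot gain. Inhibitor agarose does not ensure equal quality, since molecules may bind without being fully active and are then counted by A280. We will proceed as follows.

1. Every variant will be built in the parent cDNA, differing only at the mutated codons. This and a shared temperature are the essential controls.
2. The parent will be purified after expression at 30 and 37 °C. Specific activity will decide the temperature, regardless of yield.
3. All four enzymes will be produced at that temperature with one host, induction protocol and purification. Low yields will be met by increasing culture volume.
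4. Each enzyme will be prepared independently three times. Differences will be assessed against the scatter among preparations, because a close curve fit does not measure sample quality.
5. Active sites will be titrated where feasible. We will report kcat = Vmax/[active sites] and active fraction = [active sites]/[total enzyme].
6. Curves that turn downward at high substrate will be fitted with v = Vmax/(1 + Km/[S] + [S]/Ki). If Km lies near Ki or the top substrate concentration, we will emphasise kcat/Km, as the separate constants are then poorly resolved. That ratio still requires matched production, since it can shift two- or threefold.
7. Any promising variant will be remade alongside the parent at the other temperature, and its relative advantage must persist.

Pilot constants will be reported as apparent, with mutation and expression conditions confounded, and will not be rescaled. The evidence behind these precautions is narrow: misfolding is inferred, fitting uncertainty may contribute, and no gene and temperature combination is always best. Steps 2, 4 and 5 will show how much this matters for our material.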